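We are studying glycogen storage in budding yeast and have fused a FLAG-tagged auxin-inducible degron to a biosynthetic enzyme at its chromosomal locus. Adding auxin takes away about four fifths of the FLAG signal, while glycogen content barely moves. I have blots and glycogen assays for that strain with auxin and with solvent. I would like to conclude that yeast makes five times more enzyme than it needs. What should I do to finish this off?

Your claim needs the strain you had before tagging. The fusion could change enzyme abundance without auxin, and anti-FLAG cannot compare it with untagged protein.

Grow both strains with and without auxin in three biological replicates, matching growth phase. Measure glycogen throughout, and quantify the enzyme by native-protein antibody or targeted mass spectrometry, normalised for loading.

Multiply untreated tagged / untreated parent by treated tagged / untreated tagged to obtain the fraction of normal enzyme remaining. If tagging had quadrupled abundance, you would still have 80%, and would need deeper depletion to test your idea.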